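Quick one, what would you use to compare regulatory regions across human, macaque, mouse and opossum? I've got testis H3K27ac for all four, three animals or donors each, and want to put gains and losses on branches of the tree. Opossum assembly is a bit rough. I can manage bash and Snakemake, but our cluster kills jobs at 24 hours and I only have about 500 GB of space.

I'd use UCSC pairwise chains with reciprocal liftOver, then compare H3K27ac signal across the orthologous regions. It suits Snakemake and your limits, whereas building a Cactus alignment would strain both. Check that chains exist for your exact assemblies before aligning reads.

Call peaks per animal with MACS2, keeping those found in at least two of three. Lift every species' peaks to human, merge them, and project that union back to each genome, so gains in all lineages are represented. Start at `-minMatch=0.5` for macaque and 0.1 to 0.2 for mouse and opossum, requiring unique, reciprocal mapping and sensible lengths. Count reads in each native genome, normalise using shared regions, and support each peak difference with DESeq2, allowing for region length. Analyse promoters and distal regions separately.

Score regions as active, inactive or unknown, and assign changes by parsimony on (((human, macaque), mouse), opossum). Treat unmapped sequence and assembly gaps as unknown, or the rough opossum assembly will create false changes. Chains miss some alignable sequence, so report failures as "not mapped by liftOver", and check an independent alignment (Ensembl EPO for the three placentals) before calling any non-alignable. Base the main result on regions alignable in all four. Even then, an opossum versus placental difference cannot be called a gain or loss without a further outgroup, such as chicken.

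The biggest biological trap is cell composition. Testis signal depends heavily on maturity and germ cell proportions, so check that all animals were adult and compare signal at spermatocyte, spermatid and Sertoli markers.

Run one job per sample or species pair, mark trimmed reads and intermediate BAMs with `temp()`, and process a few samples at a time to stay within 500 GB. If an existing Cactus alignment covers your species and fits on disk, halLiftover with HALPER is a good alternative. If an opossum chain is missing, use the older assembly that has one, or run LASTZ in chunks.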